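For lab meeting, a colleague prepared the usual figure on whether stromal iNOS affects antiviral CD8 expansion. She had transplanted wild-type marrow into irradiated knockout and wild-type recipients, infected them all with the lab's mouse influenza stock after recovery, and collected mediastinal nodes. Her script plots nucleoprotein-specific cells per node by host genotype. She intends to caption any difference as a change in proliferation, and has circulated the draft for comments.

That caption could give iNOS the opposite of its real role. After irradiation, deficient hosts may fail to gather circulating lymphocytes into inflamed nodes. Fewer precursors then yield fewer specific cells, even if a brake on division has been removed. Normal swelling in intact knockouts offers no protection against this.

Because every mouse was infected, the draft cannot assess swelling. The repeat needs uninfected animals of each chimera type, plus infected and uninfected unirradiated mice of both genotypes. Collect the same nodes before effectors depart. For each group, calculate geometric mean cellularity with infection divided by that without, using total cells and then bystanders. Compare groups through the group-by-infection interaction on log counts, with confidence intervals. The defect is only sparsely documented, so it should be measured here.

If swelling is comparable, she can interpret specific counts beside those of intact mice. If knockout recipients stay near one while controls enlarge, the caption should say that the stromal contribution is unresolved. Plotting frequencies would not change that verdict.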